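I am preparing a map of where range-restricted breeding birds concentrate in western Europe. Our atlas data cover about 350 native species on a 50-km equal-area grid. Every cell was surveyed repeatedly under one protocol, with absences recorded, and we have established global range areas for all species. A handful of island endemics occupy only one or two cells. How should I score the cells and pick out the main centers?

Most people would begin by giving each species a weight of 1/A, where A is its range area, and summing within cells. For your birds, that is the right choice.

That weighting causes trouble when many species are known from a locality or two and their ranges are merely buffers around those points. The areas are then usually too small, and collecting sites turn into false hotspots unless a large constant is added to A. Your cells, however, were all surveyed repeatedly, with absences recorded. A bird confined to two cells was looked for elsewhere and not found, so it has earned its high weight. A large constant would only flatten real differences among your endemics.

You can proceed in the ordinary way.

1. Build a table of species by cell, applying the same standard of breeding evidence throughout and leaving out vagrants.
2. Take A from the global breeding ranges, measured at a consistent resolution. Using only the area inside your boundary would make a widespread bird that barely enters the region look like an endemic.
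3. Give every species the weight 1/A, and add the weights of all species breeding in each cell.
4. Rank the cells and define centers by a stated cutoff, for example the top 10% of land area. Say how you handled coastal cells that are mostly sea.
5. Display the continuous scores as well as the outlines, so readers can see which places narrowly missed the cutoff. A companion map of species counts will help them distinguish high diversity from high endemism.
6. List the species contributing most to each center, and report the grid size and survey period.

Expect some islands to appear as small, isolated peaks. Keep them, because they mark birds that really do breed in very few places, which is what you set out to show.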